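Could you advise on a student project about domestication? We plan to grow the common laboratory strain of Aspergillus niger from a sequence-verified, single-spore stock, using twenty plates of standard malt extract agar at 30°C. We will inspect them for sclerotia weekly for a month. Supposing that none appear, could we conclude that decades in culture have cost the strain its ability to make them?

Most people would first ask whether you have the right fungus, but your verified stock covers that. My concern is that you would infer a lost ability from twenty repeats of the same easy environment. A response that depends on an extra input stays silent without it, however often or long you look.

Pigment cell researchers meet this when they grow their cells alone. An extract that amplifies a hormone from neighbouring skin cells leaves pigmentation genes unchanged until a trace of that hormone is supplied.

Your plain agar corresponds to their isolated culture. Expect essentially no sclerotia, and a project that reports the loss of something the fungus still has.

This strain makes sclerotia abundantly when the detergent Triton X-100 is present. Nobody knows why, so don't describe it as replacing a natural signal. Pour a dedicated batch of malt extract agar with 10 mL of Triton per litre, which is 1% (v/v), and keep some plain plates for comparison. Spread about 25–100 conidia per 9 cm plate, incubate at 30°C, and examine the colony margins on day 6. If they are bare, look again on day 14. Don't let the students substitute minimal or complete medium, because induction fails on both.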